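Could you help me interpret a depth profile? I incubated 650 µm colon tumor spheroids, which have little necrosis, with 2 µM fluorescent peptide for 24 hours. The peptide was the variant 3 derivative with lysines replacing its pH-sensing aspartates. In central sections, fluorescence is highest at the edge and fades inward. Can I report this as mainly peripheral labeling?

Yes, you can. A core much brighter than the rim is expected when active pHLIP variant 3 has about a day to insert and accumulate in a large spheroid's acidic interior. Your lysine substitutions prevent acid-driven insertion, so that accumulation cannot occur. Surface adsorption with little retention inside is the natural reading. Subtract background, average intensity in 20 µm depth bins, and report how far inward the signal remains detectable in each spheroid. Your declining curve needs no further correction, and it makes no statement about core pH.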